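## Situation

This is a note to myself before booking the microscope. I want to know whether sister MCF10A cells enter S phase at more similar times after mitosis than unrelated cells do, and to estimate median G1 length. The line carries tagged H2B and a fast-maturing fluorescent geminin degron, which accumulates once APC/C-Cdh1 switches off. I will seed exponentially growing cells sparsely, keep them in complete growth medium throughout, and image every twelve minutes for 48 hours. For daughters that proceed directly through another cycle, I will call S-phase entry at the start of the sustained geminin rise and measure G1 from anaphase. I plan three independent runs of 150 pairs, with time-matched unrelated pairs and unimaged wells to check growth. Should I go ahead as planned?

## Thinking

Your plan depends on the geminin rise being a fair stand-in for the start of DNA replication. The reporter really marks APC/C-Cdh1 inactivation, and it became an S-phase marker because the two events lie close together in unperturbed, cycling mammalian cells. They can separate under drug treatment, stress or unusual mitogen conditions. Your cells are growing exponentially in complete medium, however, and from general knowledge of MCF10A the coupling is good in that setting. Requiring a sustained rise also excludes transient blips, so I see no need for another marker.

Detection lag could still lengthen the apparent G1. With a fast-maturing fluorophore and twelve-minute frames, it should be small against a phase lasting hours, and a common delay cancels when you compare two cells. Sisters may inherit similar reporter levels, but calling the onset of the rise is much less sensitive to brightness than using a fixed intensity threshold.

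Some MCF10A daughters pause in quiescence even in full medium, which would undermine a median claimed for all cells. You have explicitly limited the measurement to daughters that continue directly, so your median describes that population. Their cycles typically take under a day, and 48 hours leaves ample follow-up for the many born in the earlier part of the movie.

Could sisters look alike merely because they are born together, at the same culture density and after the same light exposure? Your time-matched unrelated pairs share those influences. Sisters also share a neighbourhood, which would matter if you claimed to have proved inheritance, but you are asking only whether their timing is more similar. Imaging could slow the cycle for everyone, and the unimaged wells are there to reveal that. Sparse seeding and tagged H2B should keep both tracking and anaphase calls reliable.

Three runs of 150 pairs should give a precise median and show whether any sister resemblance repeats. I am fairly confident that this will answer both questions, so book the microscope and run it as planned.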